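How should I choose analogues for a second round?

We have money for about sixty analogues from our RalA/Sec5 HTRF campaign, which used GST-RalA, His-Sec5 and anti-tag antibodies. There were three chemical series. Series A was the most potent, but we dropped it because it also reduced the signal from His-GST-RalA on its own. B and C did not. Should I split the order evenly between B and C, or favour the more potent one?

Hold the order, because you may have dropped your best series. His-GST-RalA contains the protein you want to drug, and real RalA binders can lower its signal without Sec5. Nor does a flat curve show that B or C binds RalA.

Reinstate A provisionally and take a few members of each series through three parallel titrations: the primary assay, His-GST-RalA diluted to give a similar signal, and plain His-GST. Keep the two controls equal in protein concentration, antibodies and buffer.

Should A suppress plain His-GST at roughly its primary potency, leave it out. Should it spare His-GST, it earns a direct binding test on RalA without GST, by SPR or thermophoresis. Include B and C if they also spare His-GST, remembering that they could act somewhere other than RalA.

Then weight the purchase towards series that show binding and reduce native RalA/Sec5 co-immunoprecipitation relative to recovered bait. Don't buy A on the control curves alone. Their predictive value has not been established, and a series that aggregates RalA could look just the same.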